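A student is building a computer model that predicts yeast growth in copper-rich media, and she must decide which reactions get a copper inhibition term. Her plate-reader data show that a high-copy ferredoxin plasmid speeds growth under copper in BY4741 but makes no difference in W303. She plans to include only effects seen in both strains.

Extra copies of a target improve growth only where its activity is limiting.

**1. Should she omit ferredoxin inhibition?**

No. BY4741's mild Hap1 defect exposes the benefit, and restoring HAP1 hides it. W303 may have surplus capacity, although that is unproven.

**2. How can she justify the term for W303?**

She should compare partially disabled ferredoxin with wild type, without copper and at a barely inhibitory dose. Added copper sensitivity supports inclusion.

**3. Would an antioxidant mutant give clearer parameters?**

No. Such hosts can abolish or invert protection, misleading her model.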